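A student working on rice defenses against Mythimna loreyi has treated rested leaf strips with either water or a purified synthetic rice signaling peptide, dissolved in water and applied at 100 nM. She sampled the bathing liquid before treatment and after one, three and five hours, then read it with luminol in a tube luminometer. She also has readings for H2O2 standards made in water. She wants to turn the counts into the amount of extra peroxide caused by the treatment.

Begin with how the counts arise. Within the linear range, a peroxide concentration C gives light L = b + qkC. Here b is background, k is the slope in water, and q is the fraction of light that the sample allows.

Water standards therefore return (L − b)/k = qC, which equals the true concentration when q is one. Crude M. loreyi oral secretions push q well below one and can hide a leaf burst, which is why they need dialysis for this assay.

These strips received no secretions. They received only a trace of pure peptide in water, so that source of suppression is absent and ordinary calibration applies.

Fit b and k from the standards, and convert each reading with C = (L − b)/k. Remove each vessel's starting level by taking ΔC(t) = C(t) − C(0). Cutting and handling affect both groups, so the peptide's effect is mean ΔC(peptide) − mean ΔC(water). The student should report that difference at each time, with its uncertainty across independent plants.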